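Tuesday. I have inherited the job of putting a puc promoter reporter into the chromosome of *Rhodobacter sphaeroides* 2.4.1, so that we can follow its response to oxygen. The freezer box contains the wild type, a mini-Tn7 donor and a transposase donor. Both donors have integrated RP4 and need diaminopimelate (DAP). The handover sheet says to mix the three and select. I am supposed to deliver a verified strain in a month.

I could follow that sheet perfectly and get blank plates, because this wild type can give no integrants with just two donors. I am tempted to skip a helper since RP4 is already there, but adding one recovers colonies, even though the mechanism is unknown.

So I need pEVS104 in a DAP auxotroph. I will wash everything to OD600 3 and combine 1 mL of 2.4.1 with 400 µL helper, 400 µL transposon donor and 200 µL transposase donor. The pellet goes on DAP agar at 30°C, then onto selective Sistrom's without DAP. I will try four-hour and overnight spots.

A month leaves little room for a second attempt. Today I will also begin moving constitutive tnsABCD on pBBR1 into 2.4.1. Mating the transposon into cells that already contain transposase should work much better, probably because transient expression falls short. Curing means a day without selection and about twenty patches.

Neither trick has been widely tested, so I will count resistant and total recipients for both. Junction PCR and a fluorescence check come last.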